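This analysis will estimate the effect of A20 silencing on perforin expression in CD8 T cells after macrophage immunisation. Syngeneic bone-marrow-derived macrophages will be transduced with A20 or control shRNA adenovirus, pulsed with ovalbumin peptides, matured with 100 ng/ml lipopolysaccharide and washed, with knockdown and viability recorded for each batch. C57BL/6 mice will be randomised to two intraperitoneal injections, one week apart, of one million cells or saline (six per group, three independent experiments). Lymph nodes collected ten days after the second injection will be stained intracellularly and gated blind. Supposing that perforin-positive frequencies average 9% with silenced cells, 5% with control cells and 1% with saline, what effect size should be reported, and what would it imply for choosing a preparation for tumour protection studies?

I picture a macrophage arriving in the peritoneum, already stimulated by lipopolysaccharide and carrying peptide. Over the following hours and days it secretes cytokines, loses peptide and may die, passing antigen to host dendritic cells. Could silenced cells hand over more? They could, but with matched loading and washing, explaining a doubled response would probably take a substantial difference in cell death or release, and the viability records would flag gross differences before injection. More importantly, any transfer caused by silencing is part of how that preparation works. It would limit a claim about direct priming, but it doesn't confound the effect of immunisation.

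Then I follow the T cell. Ten days after boosting, it is probably past peak activation, and many effectors have left the nodes. To create a false advantage, the two preparations would need markedly different timing or trafficking, which nothing here suggests. Both are sampled together and remain well above saline.

I would report an increase of 4 percentage points in perforin-positive CD8 T cells, 9% versus 5%, or 1.8-fold, with a confidence interval from the mouse-level data accounting for experiment. As a secondary figure, the response above saline doubles, from 4 to 8 points. Provided that the difference is consistent across experiments, I would take the A20-silenced preparation into tumour protection studies, keeping control-shRNA cells as the comparator. Those studies must establish the protective benefit, since twice the perforin response need not mean twice the protection.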